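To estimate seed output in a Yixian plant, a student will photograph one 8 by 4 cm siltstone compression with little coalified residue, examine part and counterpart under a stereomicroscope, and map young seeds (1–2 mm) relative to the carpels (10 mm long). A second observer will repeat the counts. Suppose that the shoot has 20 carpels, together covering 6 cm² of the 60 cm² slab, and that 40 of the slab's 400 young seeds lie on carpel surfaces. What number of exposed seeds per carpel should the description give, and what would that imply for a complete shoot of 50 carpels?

The obvious reading is that 40 seeds on 20 carpels gives two exposed seeds per carpel, and so 100 for a shoot of 50 carpels.

That assumes the seeds grew where they now lie. With 360 others scattered across the slab, loose seeds could have settled on the carpels and been flattened against them. If the carpels bore their own exposed seeds, we would expect an excess over this background. Away from the carpels, there are 360 seeds in 54 cm², or 6.7 per cm². On them, there are 40 in 6 cm², also 6.7 per cm². Chance overlap therefore predicts all 40.

A second observer can confirm the counts, but attachment requires evidence such as stalks, tissue continuity or a consistent position on each carpel, and the scant coalified residue makes continuity hard to establish.

The description should report seeds lying on carpels at background density, with their parent plant undetermined. These counts support neither a number of exposed seeds per carpel nor an estimate for a complete shoot.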